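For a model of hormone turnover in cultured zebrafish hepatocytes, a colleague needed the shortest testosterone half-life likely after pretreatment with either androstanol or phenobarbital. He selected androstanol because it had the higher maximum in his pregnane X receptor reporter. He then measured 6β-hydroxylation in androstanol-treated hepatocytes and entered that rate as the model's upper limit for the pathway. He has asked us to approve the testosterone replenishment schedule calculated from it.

The schedule may let testosterone fall too low, because its upper limit rests on a reporter ranking. Reporters indicate roughly which concentrations induce, but can misorder the enzyme maxima. Millimolar phenobarbital can give about twice the 6β-hydroxylation of androstanol, even though fish have no constitutive androstane receptor. Hepatocytes might metabolize the steroid inducer, but this is untested.

He should expose hepatocytes to both compounds for 48 hours, bracketing 20 μM for androstanol and reaching 3 mM for phenobarbital while checking viability. He should then fit a Hill curve to each and use the larger maximum. The twofold expectation rests on limited evidence, so it cannot replace that measurement.

For first-order loss, half-life = 0.693/(k6β + kother), where the terms are the rate constants for 6β-hydroxylation and all remaining routes. Doubling k6β would nearly halve the half-life if that route dominates, and would matter less otherwise. He should recalculate the schedule and confirm it by following testosterone disappearance under the stronger treatment.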